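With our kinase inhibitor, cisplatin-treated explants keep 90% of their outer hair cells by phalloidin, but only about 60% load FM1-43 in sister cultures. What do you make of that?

I wouldn't claim 90% protection yet. There are three explanations worth separating:

1. The cells may be alive but not transducing, because the inhibitor prevents death without preserving bundles or tip links. You would then report survival and function separately.
2. The inhibitor may itself reduce loading. Test it without cisplatin, before and after washout. If it blocks transduction channels, it could also be protecting by reducing cisplatin entry.
3. Phalloidin may be overcounting. Cisplatin can decapitate hair cells, leaving a bundle with no body, so count only bundles attached to myosin VIIa-positive bodies with intact nuclei. In neonatal explants this is more likely to explain several points than your whole gap, though the rate may differ under your conditions.

One experiment should settle most of this. Run vehicle, inhibitor, cisplatin and the combination, and load with fixable FM1-43FX at about 3 µM for 30 seconds. Fix, then stain the same explants for myosin VIIa, actin and nuclei. Image the dye before permeabilizing, since detergent can strip it, and relocate those fields afterward. Match cochlear position, because neonatal apical cells load weakly anyway, and include a BAPTA-pretreated negative control.

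Bundles with no body beneath them in the z-stack are remnants and should come off your 90%. If most of the gap remains, you have living cells that load poorly, and a further 48 hours without drugs will show whether they recover or were simply dying more slowly.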